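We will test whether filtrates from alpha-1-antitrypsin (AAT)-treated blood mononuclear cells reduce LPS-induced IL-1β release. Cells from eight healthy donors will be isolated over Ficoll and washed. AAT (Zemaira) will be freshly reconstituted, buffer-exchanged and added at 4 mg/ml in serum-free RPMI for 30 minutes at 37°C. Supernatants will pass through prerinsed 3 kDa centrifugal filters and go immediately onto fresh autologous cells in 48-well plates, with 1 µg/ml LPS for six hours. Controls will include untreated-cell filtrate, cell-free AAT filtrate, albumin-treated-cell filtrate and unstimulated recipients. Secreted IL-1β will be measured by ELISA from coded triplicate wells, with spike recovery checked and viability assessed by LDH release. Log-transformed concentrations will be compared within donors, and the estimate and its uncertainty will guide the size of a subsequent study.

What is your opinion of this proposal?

The central question is whether anything besides a product of AAT-treated cells could cross the filter and lower IL-1β. AAT itself, at about 52 kDa, should be retained by a 3 kDa membrane, and any leakage or pre-existing fragments would also appear in the cell-free AAT filtrate. Formulation salts and mannitol would pass, but buffer exchange removes them, just as prerinsing removes glycerol from the membrane. The albumin arm addresses a general response to concentrated protein, while untreated-cell filtrate accounts for mediators released through handling.

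Weak stimulation is another possibility, because serum-free medium lacks LPS-binding protein and no second inflammasome signal is supplied. However, 1 µg/ml LPS is high enough to largely overcome the first limitation, and fresh human monocytes release IL-1β in response to LPS alone within six hours. Unstimulated recipients will show the size of that response. Nutrient depletion is unlikely after only 30 minutes of conditioning, and autologous transfer avoids donor mismatch. An apparent reduction caused by toxicity or ELISA interference should be exposed by the LDH and spike recovery measurements.

The filter could also exclude something of interest. Anti-inflammatory proteins such as IL-10 would be retained, AAT cleavage peptides of roughly 4 to 5 kDa would pass poorly, and some lipids might adsorb to the device. A negative result would therefore apply only to the recoverable small-molecule fraction. That limits the conclusion without undermining the experiment, since the stated question concerns filtrates. The brief exposure and immediate transfer suit rapidly released, potentially unstable mediators. Donors will differ widely in IL-1β output, but comparison within donors on a log scale handles this, and eight is reasonable for a preliminary estimate.

None of these risks appears strong enough to warrant a change, and the study should go ahead as planned. Confidence is fairly high that it will give an interpretable estimate of filtrate activity, although whether any suppression exists remains open.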